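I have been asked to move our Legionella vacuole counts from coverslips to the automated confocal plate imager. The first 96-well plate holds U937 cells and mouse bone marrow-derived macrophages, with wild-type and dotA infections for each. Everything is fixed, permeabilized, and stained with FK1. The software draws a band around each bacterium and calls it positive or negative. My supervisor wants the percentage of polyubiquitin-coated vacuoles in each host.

First I need to see whether wild type clearly separates from translocation-defective dotA in intact cells of each host. I expect it will, with around 55–80% of wild-type vacuoles positive, and then I can score this plate. But FK1 also labels cytosol, and software can lose a ring against that glow just as my eyes can. Extra wells would only repeat the error. Some labs encounter this in U937 and others don't, so I must check ours.

Next I'll image both hosts at identical, unsaturated settings and export (rim mean − adjacent cytosol mean) / cytosol standard deviation. Would a typical mouse ring's extra intensity show against U937 cytosol? Secondary-only wells can't tell me, because this background requires FK1.

Only if the glow hides my positive control do I need to isolate vacuoles. I would gently break fresh infected cells in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide, watching breakage under the microscope. A slow spin removes nuclei and unbroken cells. I'd then spin the postnuclear supernatant onto coated coverslips, fix, and stain.

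Either way, both hosts get the same treatment. I'll find vacuoles without using the FK1 channel, add a membrane marker to reject bare bacteria, set the cutoff from dotA, and score at least 100 per replicate.

Isolation would need its own checks for signal lost or gained. The host with dim cytosol should score about the same before and after, and dotA should stay negative.

If isolation closes a gap between hosts, I'll suspect masking. If the gap survives, I'll look at timing, membrane damage, ubiquitination itself, and selective loss of fragile vacuoles. Seeing masking wouldn't give me a correction factor or prove the hosts equal. As long as a positive control is obscured, my report will say "could not be reliably assessed in intact cells."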